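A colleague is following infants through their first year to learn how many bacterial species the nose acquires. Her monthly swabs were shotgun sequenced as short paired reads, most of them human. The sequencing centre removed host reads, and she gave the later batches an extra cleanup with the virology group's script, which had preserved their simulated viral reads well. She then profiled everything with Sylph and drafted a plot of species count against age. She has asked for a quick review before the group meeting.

The age trend cannot be interpreted yet, because the later batches were filtered differently. Check the script's settings. Bowtie2 with `--very-sensitive-local` and unpaired mates can cut nasal Sylph richness by about two-thirds, even in previously cleaned reads. That could conceal a real gain with age.

The viral simulation offers little reassurance, since it never tested whether scarce bacteria remain detectable. A Bray-Curtis check would also miss the problem, because the species that vanish carry little abundance.

She should return to the centre's files and process every batch twice against T2T-CHM13, once with default end-to-end alignment and once with very-sensitive-local, unpaired alignment. In each version, she should keep only pairs in which both mates survive and use identical Sylph settings. Each swab's fractional loss is then 1 − (sensitive count / default count).

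The revised figure should show the age trend under both filters, and her conclusion should hold in each. Neither count is established as correct, because stricter filtering may discard real bacterial reads or eliminate false calls supported by human reads.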